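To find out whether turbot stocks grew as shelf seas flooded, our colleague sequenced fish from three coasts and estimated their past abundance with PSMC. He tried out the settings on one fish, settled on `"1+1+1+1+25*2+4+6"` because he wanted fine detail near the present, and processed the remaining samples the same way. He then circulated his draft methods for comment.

One fish cannot settle this choice for the rest. Within a species, breaking up the first interval may cure a false recent peak or cause one, depending on the genome. We recommend rerunning every turbot under both `"2+2+25*2+4+6"` and the unsplit `"4+25*2+4+6"`, since two agreeing split curves could both be wrong. He should then compare all three and assign each fish the pattern with the least extreme one-interval jump, even if the final figure mixes patterns. The tidiest curve is not necessarily true, so the alternatives belong in his supplement.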